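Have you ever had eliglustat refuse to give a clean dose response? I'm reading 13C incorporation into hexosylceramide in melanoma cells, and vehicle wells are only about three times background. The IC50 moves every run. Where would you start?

I'd start with the assay window, because at three times background, partly inhibited wells sink into noise and the fit wanders. Run cells without tracer. If they show a heavy peak, it's natural isotope signal or interference, so improve the separation or label longer. If it's just baseline noise, extract more cells. Aim for tenfold.

Next, pretreat with eliglustat for an hour before adding tracer, keeping density, serum lot and DMSO constant. Try half-log steps from 0.1 nM to 3 µM, and fit heavy signal normalized to internal standard and protein, since the unlabeled pool shrinks too.

If the curve plateaus above background, suspect galactosylceramide, which eliglustat spares and reversed phase doesn't resolve. Separate it by HILIC, or fall back on measuring NBD-C6-ceramide conversion to glucosylceramide.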